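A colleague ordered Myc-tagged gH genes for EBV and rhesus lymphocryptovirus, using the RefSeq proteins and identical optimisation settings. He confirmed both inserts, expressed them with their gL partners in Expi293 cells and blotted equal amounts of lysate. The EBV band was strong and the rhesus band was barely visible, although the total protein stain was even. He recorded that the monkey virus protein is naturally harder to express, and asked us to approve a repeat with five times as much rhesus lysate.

Blots like this arise when gene synthesis faithfully reproduces a faulty reference. In RefSeq rhesus gH, three additional bases near codon 614, probably an assembly artefact, alter a short stretch and remove a cysteine without truncating the protein. Expression suffers severely, while overall similarity and insert checks look reassuring. His species conclusion is therefore premature, and heavier loading will fix nothing.

He should obtain the independent long-read sequence from the same strain, since the submission underlying RefSeq merely repeats it. He should align both translations with several homologues, inspect each difference, and examine the native DNA around the extra residue, lost cysteine and new proline. Next he should correct that segment alone and express the old, corrected and EBV constructs with gL. Serial dilutions of equal total protein will let him compare unsaturated bands normalised to the stain.

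Restored expression would implicate the segment. Otherwise, transfection, gL, solubility and real species differences need attention. The size of the improvement is not established, and the corrected protein may still trail EBV gH.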